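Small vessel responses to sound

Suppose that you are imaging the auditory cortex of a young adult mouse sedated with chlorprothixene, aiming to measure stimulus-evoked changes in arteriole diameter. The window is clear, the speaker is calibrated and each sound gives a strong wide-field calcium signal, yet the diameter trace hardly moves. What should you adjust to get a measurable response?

Suspect the sedative first. Chlorprothixene can nearly flatten the diameter trace while wide-field calcium looks normal. Evidence for this severe blunting is limited to example recordings, and other labs' results are mixed, so confirm it on your rig. Remeasure the same arterioles awake and under 1% isoflurane, on separate days.

If dilation returns, drop the sedative. Work awake to study normal coupling. If you need dilation and the mouse cannot be awake, use about 1% isoflurane and allow for a bigger, delayed response.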